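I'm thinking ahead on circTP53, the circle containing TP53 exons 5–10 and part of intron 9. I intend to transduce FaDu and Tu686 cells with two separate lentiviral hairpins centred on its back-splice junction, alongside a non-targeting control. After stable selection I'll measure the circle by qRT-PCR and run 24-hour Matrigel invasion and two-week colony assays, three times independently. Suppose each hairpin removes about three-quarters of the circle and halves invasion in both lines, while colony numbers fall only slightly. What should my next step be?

A junction hairpin gets its selectivity from spanning a sequence that exists only in the circle. Each half can still match linear TP53 RNA, but roughly ten paired bases generally won't support efficient cleavage, so centred hairpins should largely spare it. However, both hairpins must cover almost the same sequence, which makes their agreement less independent than usual. And since FaDu carries mutant p53, which can itself promote invasion, any loss of the linear product would matter.

Could slower growth explain the result? A slight colony deficit accumulated over two weeks implies very little difference within 24 hours, nowhere near enough to halve invasion. So I'd read this as a real invasion defect, probably from losing the circle.

Your next step is to establish that specificity. Measure linear TP53 mRNA in the existing lines, using primers outside exons 5–10, and blot for p53. If both are unchanged, re-express a hairpin-resistant circle alongside an empty vector, confirm that it circularises, and repeat the invasion assay. Restored invasion would justify moving on to mechanism.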